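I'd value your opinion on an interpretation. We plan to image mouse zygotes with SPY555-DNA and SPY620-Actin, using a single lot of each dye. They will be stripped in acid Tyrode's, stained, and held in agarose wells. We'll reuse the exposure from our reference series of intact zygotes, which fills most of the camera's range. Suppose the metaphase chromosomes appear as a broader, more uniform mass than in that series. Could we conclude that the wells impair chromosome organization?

One might suspect variation between dye lots, but you are using the same lots throughout.

What troubles me is that a setting with little headroom is being carried across a change in preparation. If the new handling increases labeling, the brightest structures exceed the detector's range. Their internal detail flattens and their faint edges become visible, so they look larger and smoother without having changed.

Your new zygotes lose their zona, while the reference ones keep it. Condensed chromosomes are the likeliest structures to saturate, and would give just the broad, featureless mass you describe. You could end up condemning harmless wells, while also giving the embryos more light than they need.

So that result would not support the conclusion. Taking off the zona with acid Tyrode's is reported to strengthen labeling of mouse zygotes markedly, even with dyes this small. Only one laboratory's qualitative account supports this, and the mechanism is unsettled, but it is enough to make your old exposure unreliable.

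Keep the removal, since extra signal should let you use less light. Prepare pilot zygotes exactly like the experimental ones, follow them into metaphase, and reduce the exposure until the raw chromosome pixels sit comfortably below saturation. Then compare zona-free siblings inside and outside the wells, stained together and imaged at that new setting.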